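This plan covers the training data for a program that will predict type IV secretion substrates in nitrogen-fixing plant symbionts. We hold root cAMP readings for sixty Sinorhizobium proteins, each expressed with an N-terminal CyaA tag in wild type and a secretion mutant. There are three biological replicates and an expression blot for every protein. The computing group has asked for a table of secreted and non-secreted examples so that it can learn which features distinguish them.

The negative labels cannot be released until those proteins have been tested with CyaA at the other end. Type IV signals are typically C-terminal, yet some substrates are delivered efficiently only as candidate–CyaA. Our table could therefore teach the program to recognise tolerance of an N-terminal tag. Replicates and held-out test data would share the same bias.

1. Retain as positive every protein whose existing fusion reproducibly exceeds background and clearly drops in the mutant. These need no second construct.
2. Relabel all the others as inconclusive, however strong their blots. Do not borrow labels from relatives, because proteins sharing a domain can favour opposite orientations.
3. Build candidate–CyaA for each inconclusive protein, using the original promoter and backbone. Remove the candidate's stop codon so that translation ends only after the reporter.
4. Confirm expression, then assay both orientations in wild type and mutant at matched times.
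5. Include uninoculated roots and CyaA alone to establish our own background. Include a known substrate in its validated orientation, and accept negatives only from runs in which it shows secretion dependence.
6. Apply the criterion in step 1 to each fusion separately. One passing orientation makes the protein positive. Do not average the pair, since a blocked fusion would dilute a real signal.
7. Assign "translocation not detected" only when both fusions are expressed and negative with working controls. Record orientations and sampling times, and withhold unresolved proteins from training.

The computing group should treat the resulting negatives as limited to these conditions. It should also avoid using the successful orientation as a label for signal position, which requires separate mapping. Evidence for orientation effects covers very few proteins, so no general correction factor is available. Counting the labels that change after retesting will show how much it matters in our collection.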